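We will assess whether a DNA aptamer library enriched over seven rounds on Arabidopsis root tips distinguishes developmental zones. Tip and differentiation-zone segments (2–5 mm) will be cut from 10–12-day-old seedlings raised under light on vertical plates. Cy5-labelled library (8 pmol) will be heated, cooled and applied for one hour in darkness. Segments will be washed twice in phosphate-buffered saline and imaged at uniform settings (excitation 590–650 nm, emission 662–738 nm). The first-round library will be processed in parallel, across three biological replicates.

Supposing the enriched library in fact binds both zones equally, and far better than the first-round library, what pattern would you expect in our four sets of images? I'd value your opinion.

Let's draw a two-by-two grid, with library down the side and zone across the top. Each image contains bound Cy5 plus whatever the tissue contributes. Going down a column, we keep the tissue the same, so its background subtracts out. Going across a row, we change the tissue, so we need to ask what else changes.

One candidate is autofluorescence. Our filters can pick up chlorophyll, and light-grown roots can develop some in older tissue, while tips have almost none. That would not cancel between zones. However, to create a false preference it would have to be a substantial fraction of the enriched library's signal. Roots contain very little chlorophyll compared with leaves, mostly towards the hypocotyl, and their wall fluorescence lies mainly at much shorter wavelengths. Against strong Cy5 labelling, we expect a faint internal glow at most. The first-round images also put a ceiling on it, because they contain the same autofluorescence under the same settings.

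The other candidate is structure. Differentiated segments have root hairs, tips have cap cells and mucilage, and cut ends can trap DNA. These can produce local bright patches and modest differences in total signal, but nonspecific trapping should appear with both libraries. If we compare mean intensity over intact surface away from the cuts, it is unlikely to turn equal binding into one bright zone and one dark zone.

So we expect two bright sets and two dim sets. The enriched library should label tips and differentiation zones clearly and to broadly similar intensity, while the first-round library should give weak signal on both, perhaps with slightly different backgrounds. Subtracting each zone's first-round signal should leave similar gains, which is safer than dividing by those small backgrounds. We would read that as successful enrichment for root binding without discrimination between zones.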